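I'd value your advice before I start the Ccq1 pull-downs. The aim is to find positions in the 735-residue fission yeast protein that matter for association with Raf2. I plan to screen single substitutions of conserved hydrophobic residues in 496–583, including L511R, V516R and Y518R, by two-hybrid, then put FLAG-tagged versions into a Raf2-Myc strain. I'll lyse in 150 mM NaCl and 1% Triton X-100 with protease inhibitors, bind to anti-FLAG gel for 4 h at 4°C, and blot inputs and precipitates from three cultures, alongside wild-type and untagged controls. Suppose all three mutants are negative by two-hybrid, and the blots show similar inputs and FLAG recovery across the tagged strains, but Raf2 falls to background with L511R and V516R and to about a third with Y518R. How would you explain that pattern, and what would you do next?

The Myc band measures Raf2 that remains attached to captured Ccq1 through lysis, four hours of binding and washing. Similar inputs and FLAG recovery exclude loss of either protein or poor capture as the explanation, while the untagged strain defines the signal expected with no association.

The main alternative to a lost contact is that arginine misfolds Ccq1. Global destabilisation would often lower its soluble level or produce breakdown products, so normal inputs and recovery count against it, although FLAG capture does not require a folded protein. To mislead, the substitutions would have to disable much of a 735-residue protein while leaving its abundance unchanged. That is possible but less likely than a local effect. Local disturbance of the binding region is harder to exclude, but it would still mean that these positions matter for association, even if they do not touch Raf2.

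The apparent disagreement over Y518R needs no special mechanism. Two-hybrid reporters have a threshold, so a weakened interaction can score negative while still surviving a pull-down, where native partners may help stabilise it. Likewise, background recovery means that association is undetectable under these conditions, and one-third recovery does not imply a threefold change in affinity.

The likeliest explanation is that L511, V516 and Y518 contribute to a hydrophobic Raf2-binding region, with L511R and V516R disrupting association severely and Y518R partially. The screen is sound as planned. The next step is to check that the mutants retain Tpz1 and Clr3 association, telomere localisation and telomere length, which would establish them as separation-of-function alleles. Subtelomeric Raf2 recruitment, H3K9me2 and silencing can then be compared, with Y518R expected to be milder. Binding assays with purified fragments would test whether the interaction is direct.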